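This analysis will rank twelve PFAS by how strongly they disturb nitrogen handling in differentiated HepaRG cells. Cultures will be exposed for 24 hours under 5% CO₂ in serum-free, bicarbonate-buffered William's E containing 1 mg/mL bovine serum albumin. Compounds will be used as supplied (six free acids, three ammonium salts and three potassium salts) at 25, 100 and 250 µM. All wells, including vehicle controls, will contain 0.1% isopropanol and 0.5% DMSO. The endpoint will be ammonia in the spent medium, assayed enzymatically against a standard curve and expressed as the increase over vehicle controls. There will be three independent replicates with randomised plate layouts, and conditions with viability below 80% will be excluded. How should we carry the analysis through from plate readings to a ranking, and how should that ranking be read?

The compounds arrive in different chemical forms, so the first consideration is whether acidity distorts the comparison. A monoprotic acid at 250 µM adds 0.25 mM protons to roughly 26 mM bicarbonate under controlled CO₂, which should barely move the pH. Acid and salt then supply the same PFAS anion. Likewise, 0.25 mM potassium is minor against roughly 5 mM already present.

Ammonium is different because it is the analyte. The three ammonium salts deliver 25, 100 or 250 µM of it, assuming one ammonium per molecule, and the enzymatic assay counts it as ammonia. Vehicle subtraction does not remove this. Cell-driven changes over 24 hours might be tens to a few hundred micromolar, as a rough estimate, so the addition could equal or exceed the biological effect. It would be reproducible, dose-dependent and untouched by the viability filter.

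Subtracting the nominal dose is not a complete remedy. HepaRG cells can consume ammonium through glutamine and urea synthesis, so an unknown fraction remains, and full subtraction could make an inert salt appear to lower ammonia.

As planned, the ranking will probably push the three ammonium salts towards the top because of their counter-ion, and should not be read as a ranking of disturbed nitrogen handling. Readings should be converted to concentrations, viability exclusions applied, and the six acids and three potassium salts compared with their plate's vehicle. The ammonium salts need ammonium chloride controls on cells at each matching concentration, with cell-free dosed medium confirming the input. Better still, they can be replaced with acid or potassium forms, or ammonium can be equalised across all wells. Compounds can then be ranked by control-adjusted change across doses that all pass viability, reflecting net ammonia balance at nominal concentrations, since albumin binding differs. Without those additions, only nine can be ranked, with the other three reported separately as confounded.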